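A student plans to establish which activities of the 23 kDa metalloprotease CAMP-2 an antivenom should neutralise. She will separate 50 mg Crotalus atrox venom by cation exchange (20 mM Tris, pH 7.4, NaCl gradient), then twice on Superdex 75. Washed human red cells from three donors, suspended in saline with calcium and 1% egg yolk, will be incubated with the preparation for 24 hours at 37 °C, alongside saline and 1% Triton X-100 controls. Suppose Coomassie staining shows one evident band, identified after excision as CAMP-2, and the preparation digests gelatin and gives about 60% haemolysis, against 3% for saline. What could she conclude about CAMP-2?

The egg yolk determines what this assay detects. Washed red cells with yolk and calcium make the classic indirect test for phospholipase A2, which converts yolk phospholipids into lysophospholipids and fatty acids that lyse the cells. A metalloprotease has no obvious way to do that.

Could enough phospholipase survive purification? C. atrox venom contains plenty, and although its subunits are about 14 kDa, it forms a dimer of about 28 kDa. Superdex 75 would barely separate that from a 23 kDa protein, even on a second pass. Cation exchange may remove most of it, but over 24 hours a contaminant at roughly 1% or less could generate substantial lysis while escaping Coomassie staining. Identifying the excised band says nothing about material at 14 kDa. Trace proteases could similarly contribute to gelatin digestion, but that activity is expected of the dominant protein, so this is a much smaller concern.

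She can conclude that the preparation is mainly CAMP-2 and that CAMP-2 very probably digests gelatin. The 60% haemolysis most likely comes from co-purified phospholipase A2, so she should not list it as a CAMP-2 activity for antivenom to neutralise. She should repeat both assays with varespladib and, separately, marimastat. I expect varespladib to block haemolysis and marimastat to block only gelatin digestion. EDTA would not distinguish them, because it removes both calcium and zinc. Omitting the yolk and running mass spectrometry on the whole preparation would provide further confirmation.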